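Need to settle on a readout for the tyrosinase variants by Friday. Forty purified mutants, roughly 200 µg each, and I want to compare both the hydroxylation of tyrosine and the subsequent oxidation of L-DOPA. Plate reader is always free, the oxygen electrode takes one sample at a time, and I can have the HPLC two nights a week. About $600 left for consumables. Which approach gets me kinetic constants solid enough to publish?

Use the plate reader to follow dopachrome at 475 nm, running tyrosine and L-DOPA separately. This standard, publishable assay needs about 30 clear plates and should fit your budget.

1. Start with 200 µL reactions in 50 mM phosphate, pH 6.8, at 25 °C. Load all variants with copper identically, since poor occupancy looks like poor catalysis.

2. Pilot the wild type before Friday, checking that rate scales with enzyme. At 0.1 to 1 µg per well, both curves use under 50 µg per variant.

3. Run eight concentrations in triplicate, initially 0.05 to 8 mM L-DOPA and 0.02 to 1.5 mM tyrosine, which is limited by solubility. Include wild type and enzyme-free blanks on every plate, and spread replicates across days.

4. Make L-DOPA fresh in dilute acid to slow autoxidation. Read a few columns at a time, every 10 seconds, and fit the first minute or two, before oxygen runs low.

5. Read tyrosine for 20 to 30 minutes and fit the linear stretch after the lag. If lags are long, add L-DOPA at about 5% of the tyrosine concentration for all variants.

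6. Convert slopes using 3,600 M⁻¹ cm⁻¹ and a measured path length, then fit by nonlinear regression. State how you define turnover, because two dopaquinones yield one dopachrome. Report constants as apparent values in air-saturated buffer, giving only kcat/Km for variants that don't saturate.

For weak variants, trapping the quinone with MBTH and reading near 505 nm gives several times the sensitivity. Save the HPLC for confirming tyrosine consumption in your most interesting mutants, especially any that oxidize L-DOPA poorly, since color could understate their hydroxylation. The electrode is too slow for forty, but makes a good independent check on three or four.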